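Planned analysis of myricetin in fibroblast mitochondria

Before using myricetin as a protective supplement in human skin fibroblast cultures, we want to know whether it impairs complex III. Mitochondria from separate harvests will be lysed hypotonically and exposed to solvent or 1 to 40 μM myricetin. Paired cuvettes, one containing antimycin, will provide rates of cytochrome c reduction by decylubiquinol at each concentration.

Judging by net activity alone, we might reject myricetin for inhibition that was never demonstrated. Its redox chemistry could speed the antimycin cuvette while the total holds steady. Pairing by dose cannot correct a side reaction whose speed depends on whether the enzyme is consuming the substrates.

1. Our primary figure will display initial total (T), insensitive (B) and net (S = T − B) rates against dose on a shared absolute axis.
2. We will calculate differences from solvent within each harvest and partition the loss as ΔS = ΔT − ΔB, with confidence intervals across harvests.
3. A loss arising from T alone will favor inhibition, one from B alone will suggest nonspecific electron transfer, and one from both may be mixed. A wide interval for ΔT will count as inconclusive.
4. If B increases, we will incubate myricetin with the substrates, singly and combined, without lysate. Negative results will not rule out a lysate-dependent bypass.
5. We will measure respiration before declaring the enzyme impaired or spared, since interference can also hide inhibition.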